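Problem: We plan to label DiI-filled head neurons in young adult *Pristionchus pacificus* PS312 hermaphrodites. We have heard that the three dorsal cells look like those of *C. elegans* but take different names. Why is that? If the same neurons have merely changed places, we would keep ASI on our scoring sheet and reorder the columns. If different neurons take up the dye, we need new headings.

Cause: The likeliest explanation is that ADF fills in this species while ASI does not, but that has not been demonstrated. The anatomy is firmer. The posterior cell has the only amphid axon that bypasses the commissure and branches dorsally and ventrally, which is good support for ADL. In *C. elegans*, that axon belongs to the middle cell. The anterior cell has two cilia on a bulbous base, which points to ADF. Keeping the familiar order of ASK, ADL and ASI would require changes to both axons and endings.

Action: You can choose headings from the anatomy. Stain one batch with DiI and another with DiO, and see whether the single dorsal DiO cell on each side matches the rear of the DiI trio. If it does not, verify your stain on *C. elegans* and trace axons before scoring. If it does, call that cell AM2 and count forward. Drop the ASI column, and head the sheet, from front to back, "AM9 (likely ADF)", "AM4 (likely ASK)" and "AM2 (ADL)".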